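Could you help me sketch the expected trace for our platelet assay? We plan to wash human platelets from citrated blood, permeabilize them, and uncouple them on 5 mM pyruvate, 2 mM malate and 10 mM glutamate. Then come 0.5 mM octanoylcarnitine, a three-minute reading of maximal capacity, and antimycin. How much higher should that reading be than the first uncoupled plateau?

Your question takes it for granted that another fuel can only push the rate up. But a compound that can be consumed may also hinder the system consuming it, in which case the richest mixture isn't the fastest.

Your extra fuel is octanoylcarnitine, and I would draw the line going down. At 0.5 mM it can reduce uncoupled respiration in platelets on NADH-linked substrates like yours. Nobody knows why, and the evidence is too sparse for me to give you a percentage, but your "maximum" could lie below a rate you had just recorded.

Leave it out of that chamber, add succinate, and retitrate the uncoupler before reading capacity. Get fatty acid oxidation from a second chamber, kept coupled. Take a baseline with ADP and 0.1 mM malate, add octanoylcarnitine followed by cytochrome c, and report the increase over that baseline.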